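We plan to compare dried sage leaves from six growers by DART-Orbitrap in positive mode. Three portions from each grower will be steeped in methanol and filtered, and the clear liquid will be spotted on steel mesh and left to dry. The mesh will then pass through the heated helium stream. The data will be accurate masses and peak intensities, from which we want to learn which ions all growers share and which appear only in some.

Sample introduction. The spots will be analysed directly on the open mesh. Enclosure in a clamped filter-paper cone is needed when leaf tissue itself enters the gas stream, because bare dried leaf suffers heat damage and drops particles into the interface. In this design the tissue stays behind at filtration. Only the dried residue of a clear extract reaches the source, so no cone is required.

Acquisition. Equal volumes will be spotted for all portions and run in random order at one gas temperature, grid voltage and exposure time. A methanol blank, filtered and dried in the same way, will be run between growers.

Data handling. We will average the scans across each spot, subtract the blank and align peaks by accurate mass. For every ion we will record how many of each grower's three portions contain it. The results will be described as profiles of the methanol extracts.

All eighteen extracts will therefore go through the ordinary mesh procedure, and the resulting table will be used to list shared and grower-specific ions.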